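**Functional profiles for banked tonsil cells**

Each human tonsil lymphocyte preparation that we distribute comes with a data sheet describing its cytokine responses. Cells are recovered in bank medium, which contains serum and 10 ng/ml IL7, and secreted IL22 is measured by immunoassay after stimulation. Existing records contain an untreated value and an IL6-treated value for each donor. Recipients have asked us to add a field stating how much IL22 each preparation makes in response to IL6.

1. Label existing results as measured in IL7. This supplement can enhance IL6-induced IL22 without appreciably raising the untreated value, so subtracting that value may overstate what recipients will see in other media. The effect is known from a single mouse line and must be checked in tonsil cells.

2. Wash a fresh aliquot thoroughly, and use IL7-free medium for resuspension and stimulus dilutions. Diluting in bank medium would put the supplement back.

3. Set up two series, one without IL7 and one at 10 ng/ml, each receiving 0, 1, 10 and 50 ng/ml IL6. This is the essential step, because only the paired series reveal what IL7 contributes. Low doses expose enhancement that saturation would obscure. For small samples, reduce the number of doses and keep both series.

4. Add a validated positive control to each series, such as 10 ng/ml IL23 for ILC3-rich preparations. It distinguishes a weak stimulus from cells unable to respond. Allow 40 wells for quadruplicates.

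5. Harvest after 24 hours, recording IL22 and viable cell number for every well. The short incubation limits starvation but can miss later enhancement, so state the time beside any negative result.

6. Subtract each series' untreated mean from its treated means. Then subtract the IL7-free increase from the IL7-supplemented increase at the same dose. This gives the interaction, which should be positive in independent repeats before anyone calls it synergy.

7. Work through step 6 again using IL22 per viable cell. A gap that disappears may simply reflect better survival.

8. If viability or the positive control declines without IL7, use a briefer assay or the smallest dose that preserves the cells. Mark that result as conditional on IL7, since damaged cultures cannot establish what IL6 does independently.

9. Print both responses, the viable counts and the recovery conditions on the sheet. Recipients need that history because prior IL7 exposure may have lasting effects.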